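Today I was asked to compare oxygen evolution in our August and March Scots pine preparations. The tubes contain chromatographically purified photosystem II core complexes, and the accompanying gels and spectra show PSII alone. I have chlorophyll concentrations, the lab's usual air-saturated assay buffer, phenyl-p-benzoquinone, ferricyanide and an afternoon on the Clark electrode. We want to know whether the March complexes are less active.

Pine and March make me think of light-driven oxygen uptake. In thylakoids it continues despite added acceptors and can overwhelm the spring signal, which is why I would purge those to zero with nitrogen before and after loading. But that uptake appears to occur around photosystem I. These tubes hold purified PSII cores, with the downstream chain removed, so that route is absent. The normal assay in air is appropriate.

I will calibrate at the assay temperature and fill the chamber with our usual buffer, adding 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Each run gets an equal amount of chlorophyll, added in darkness. After sealing out bubbles and recording the drift, I will apply saturating light and fit the initial straight rise.

Multiplying the drift-corrected slope (nmol/mL/min) by volume (mL) and 60, then dividing by chlorophyll (µg), gives µmol O₂/mg chlorophyll/h. I will alternate seasons and compare independent preparations. A lower March rate will mean less active isolated complexes, though it cannot tell me how many complexes the needles contained.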